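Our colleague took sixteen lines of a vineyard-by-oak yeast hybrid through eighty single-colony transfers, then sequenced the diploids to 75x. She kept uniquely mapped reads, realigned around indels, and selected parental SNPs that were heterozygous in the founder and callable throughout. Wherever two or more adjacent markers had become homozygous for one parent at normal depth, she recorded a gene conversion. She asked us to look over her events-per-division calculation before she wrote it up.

The event count needs redoing, because two markers are too little support. Adjacent SNPs are read from many of the same fragments and can inherit the same alignment mistake. Across tens of thousands of markers, occasional mistakes can rival the rare true events despite her filters. Normal depth argues against a deletion, but it cannot show that a site is homozygous.

She should accept runs of ten or more SNPs, applying that rule before merging neighbors. The remainder belong in a candidate table, with no mechanism attached and no contribution to the rate.

Because ten rests on one hybrid and an older caller, she should also dissect a tetrad from each of several lines and sequence all four spores. Genuine loss of heterozygosity gives 4:0, whereas 2:2 or an occasional 3:1 contradicts the call. For each SNP count, she can divide contradicted tracts by tested tracts, then adopt for all sixteen lines the smallest cutoff at and above which none fail.

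Her write-up should show how the count varies with the cutoff and acknowledge that real short conversions will be missed.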